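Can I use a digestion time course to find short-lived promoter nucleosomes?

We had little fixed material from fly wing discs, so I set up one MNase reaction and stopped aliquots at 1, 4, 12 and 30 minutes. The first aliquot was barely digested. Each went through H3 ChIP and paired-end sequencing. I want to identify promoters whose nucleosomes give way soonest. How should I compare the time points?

Most people would subtract the 30-minute mononucleosome map from the 1-minute map and look for lost peaks. That misses fragile particles, because even slight digestion cuts within them and they may never produce a full-length peak. Using every insert length hardly helps, as intact nucleosomes greatly outnumber their remnants.

Instead, extract inserts under 140 bp from each aliquot and normalize them to that aliquot's short-insert total. Find your peaks in the 1-minute track. Drop any with fewer than five fragments. Where a peak overlaps an ordinary nucleosome, insist on at least fourfold more short signal than 140–200 bp signal at 1 minute, each in its own counts per million.

Now follow those peaks through time. Fit log2(short signal + pseudocount) to log2(minutes), remove the GC trend, and look for strongly negative slopes within 200 bp upstream of start sites.

Substituting time for concentration is an extrapolation, so treat the slopes as a ranking and check the pattern yourself. Early short fragments should peak within promoter troughs, while late ones should line up with the regular nucleosomes.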